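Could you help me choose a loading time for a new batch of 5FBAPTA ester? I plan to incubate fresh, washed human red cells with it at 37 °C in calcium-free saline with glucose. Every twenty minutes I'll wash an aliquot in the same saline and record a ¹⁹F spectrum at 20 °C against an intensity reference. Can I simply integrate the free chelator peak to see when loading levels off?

Your saline contains no calcium, so there is essentially none to enter the cells, and the free peak will do the job. The trouble with red cells comes after calcium uptake. They then give both the usual complex near 5.9 ppm and a broad peak near 7.3 ppm, which appears at 37 °C but not at 20 °C. For those samples I would wash, lyse, record warm and include all three areas. The broad peak depends on calcium entry, so your loading series gives you no reason to go looking for it.

Keep the hematocrit and ester concentration fixed, and wash each aliquot promptly to remove external ester and chelator. Put the same volume of packed cells in each tube. Use identical acquisition settings, with a delay long enough for both chelator and reference to relax fully. Divide the area at 0 ppm by the reference area and plot that ratio against incubation time.

Go ahead with intact cells at 20 °C, and choose the earliest time on the plateau.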